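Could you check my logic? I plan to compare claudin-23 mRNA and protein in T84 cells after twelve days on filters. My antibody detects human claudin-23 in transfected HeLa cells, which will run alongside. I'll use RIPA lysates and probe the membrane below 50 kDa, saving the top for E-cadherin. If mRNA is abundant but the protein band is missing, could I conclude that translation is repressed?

Most people would question the antibody, but your HeLa lane shows that it recognises the protein. I'm more concerned that a cutoff removes candidates before you examine them. When a cutoff suits the best-behaved examples, the rest disappear while the controls look fine. Metabolomics software does this when its intensity threshold retains main ions but erases the weak companions needed to assign a mass.

Your cutoff is the cut at 50 kDa. Claudin-23 runs around 32 kDa in transfected HeLa cells, but around 130 kDa in T84, probably as an oligomer that SDS doesn't separate. It would be on your E-cadherin piece, and you would be explaining an absence that isn't real.

Don't let the transfected band set the native position. Move E-cadherin to another blot and probe the whole lane, from 15 to 250 kDa. Because the high value comes from one antibody, confirm it with two independent shRNAs and a non-silencing control, all at twelve days. Count as claudin-23 whatever falls with depletion, and compare that signal with your mRNA.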